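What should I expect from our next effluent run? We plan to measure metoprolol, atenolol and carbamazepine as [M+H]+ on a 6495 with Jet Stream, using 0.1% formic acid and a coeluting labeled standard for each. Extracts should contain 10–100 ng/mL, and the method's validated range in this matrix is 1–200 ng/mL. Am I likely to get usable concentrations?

Effluent makes everyone think of ion suppression, but your coeluting labeled standards compensate for that.

Seeing blood pressure drugs in a general-purpose eluent does prompt another thought. Some chemical families yield only a fraction of their possible signal with the customary additive, which can push trace levels out of reach. That happens with sartans, most of which can respond about tenfold better on this source when 1 mM ammonium fluoride replaces formic acid. The effect has no established explanation, and it can't be extended to other drugs because they treat the same condition.

Your two beta blockers are bases and carbamazepine is neutral. Formic acid works well for such compounds, and your expected concentrations sit comfortably within the range validated with it. Expect clear, quantifiable peaks for all three, and run the samples with your usual mobile phase.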